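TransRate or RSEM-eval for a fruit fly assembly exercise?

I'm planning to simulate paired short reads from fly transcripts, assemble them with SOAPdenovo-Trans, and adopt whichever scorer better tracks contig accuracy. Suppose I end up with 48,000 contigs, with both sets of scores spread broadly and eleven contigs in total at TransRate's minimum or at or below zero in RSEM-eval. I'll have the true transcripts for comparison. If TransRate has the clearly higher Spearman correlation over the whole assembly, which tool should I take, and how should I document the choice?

Take TransRate in that case, provided the interval for its lead excludes zero.

An overall correlation becomes a doubtful guide when many contigs pile up at the bottom of a score scale and some of them are accurate. In default SOAPdenovo-Trans assemblies of simulated short reads, such a group can decide the ranking, which is why the comparison is normally shown both with and without it. You would have eleven contigs out of 48,000. Spearman correlation uses ranks, so even extreme scores on so few rows cannot create a clear lead. The ordinary analysis is enough, and it goes as follows.

1. BLAST the contigs against the true transcripts and the transcripts against the contigs. Keep the pairs that are each other's best hit. State how you handle contigs without such a match, and treat them identically for both tools.

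2. For each pair, count the correctly matched nucleotides. Divide by contig length to get precision, and by transcript length to get recall.

3. Calculate accuracy as F = 2 × precision × recall / (precision + recall).

4. Build a table with one row per contig, holding F and the two scores. Plot each score against F, so that readers can see that there is no crowded band along the bottom.

5. Calculate each tool's Spearman correlation with F over the whole table. Subtract the RSEM-eval value from the TransRate value.

6. Resample the rows with replacement, say 2,000 times, and recalculate that difference each time, using the same rows for both tools. The 2.5th and 97.5th percentiles give a 95% interval.

7. Report the two correlations, the interval, the assembler settings, and the number of bottom-scored contigs with the rule used to count them.

If the interval spans zero, conclude that this benchmark doesn't separate the tools. If it lies above zero, use TransRate for the exercise.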